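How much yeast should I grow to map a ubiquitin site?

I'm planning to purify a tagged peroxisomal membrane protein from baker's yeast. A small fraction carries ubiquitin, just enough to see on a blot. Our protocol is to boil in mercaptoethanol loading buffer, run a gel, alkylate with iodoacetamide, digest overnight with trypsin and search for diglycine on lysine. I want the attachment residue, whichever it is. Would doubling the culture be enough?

Change the handling before growing more. Ubiquitin can also sit on cysteine, serine or threonine, which your search ignores. Mercaptoethanol cleaves cysteine thioesters, and serine esters suffer losses from heat and long incubations near pH 8. Abundant E2 conjugates can be mapped after boiling and in-gel digestion, but your scarce band deserves gentler treatment.

1. Denature in SDS at room temperature with no thiols. Use TCEP if reduction is necessary. Drop iodoacetamide too, since its double adduct looks like diglycine.

2. Make a thioester standard from UbcH5c and an ester standard from UbcH5c C85S. Mix 0.5–10 μM E2 with 0.028 μM E1 and 0.2 μM ubiquitin in 50 mM Tris-HCl pH 7.5, 50 mM NaCl, 5 mM MgSO4 and 5 mM ATP. Give them 30 minutes at 37 °C, alongside tubes lacking ATP.

3. Blot boiled and unheated aliquots of everything. If boiling weakens the conjugates, abandon heat. Otherwise, reserve it for abundant material.

4. Digest the bands overnight in 10 ng/μL trypsin, 50 mM ammonium bicarbonate and 5% acetonitrile. Extract with 50% acetonitrile and 5% formic acid.

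5. Search all four residue types for +114.0429 Da, keeping charges three and four. Thioester survival is confirmed only by fragments locating the mass on the standard's cysteine.

6. If everything works, proceed. If the standards fail, repair the preparation. If only your protein fails, it may still have a labile linkage, so compare Arg-C Ultra plus Lys-C for three hours at pH 5 and 37 °C. The evidence for that digest comes from ADP-ribose esters rather than diglycine.

If you still have nothing, use SILAC. Digest light high-molecular-weight and heavy unmodified bands separately, mix, normalise across the protein, and look for depleted unmodified peptides. Scatter can exceed the depletion, so mutate candidates and see whether the ratio recovers. Treat recovery as implicating the residue, and name the linkage once fragments show it.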